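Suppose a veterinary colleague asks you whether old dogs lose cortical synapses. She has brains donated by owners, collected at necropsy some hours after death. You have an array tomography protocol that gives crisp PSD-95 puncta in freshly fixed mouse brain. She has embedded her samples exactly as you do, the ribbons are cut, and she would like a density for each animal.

Your first job is to compare sibling clones on her sections. Matching the protocol doesn't match the tissue's history, and a single clone can go almost blank. K28/43 does so in human autopsy cortex, although it stains mouse and surgical cortex nicely. Its siblings K28/77, K28/74 and K28/37 still find synapses.

That evidence is slim and may not transfer to dogs. So titrate all four on several of her animals, seeking puncta that adjoin synapsin through neighboring sections. Use the winner throughout, and confirm any decline with another clone.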